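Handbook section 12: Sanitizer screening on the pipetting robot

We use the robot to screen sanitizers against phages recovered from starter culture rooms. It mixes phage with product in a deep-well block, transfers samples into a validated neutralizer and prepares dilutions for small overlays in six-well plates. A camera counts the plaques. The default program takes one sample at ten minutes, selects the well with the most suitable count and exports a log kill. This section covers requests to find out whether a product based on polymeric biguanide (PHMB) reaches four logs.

Override the default program. PHMB can clump intact phages, and the camera sees one plaque per clump. In principle, clumps of 100 would be exported as two logs of kill. Neutralizer validation misses this because its phage never meets active product.

1. Load at least 10⁷ plaque-forming units (PFU) per mL, so large losses are measurable. Use several concentrations including the label dose, 1% whey as realistic soil, and a water control. Prepare three independent runs.
2. Sample before dosing and at 2, 10, 20 and 30 minutes, because one time point cannot reveal a rebound. Dilute immediately 50-fold into neutralizer, with identical mixing and holding throughout.
3. Plate consecutive tenfold dilutions beyond the first expected blank, because dilution may release clumped phages.
4. Export every well's own titer, since automatic selection hides disagreement: PFU/mL = plaques × 50 ÷ (mL plated × dilution).
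5. Compare neighboring dilutions. With equal volumes and N plaques between them, the more dilute well should hold about N/11, with standard deviation 0.29√N.
6. Compare times. Destroyed phages cannot return, so no rise should exceed the water control's scatter. Steps 5 and 6 matter most.
7. If both pass, report log₁₀(control titer ÷ treated titer) as a "reduction in PFU", because stable clumps could go undetected.
8. If either repeatedly fails, enter "not quantifiable, aggregation suspected" without averaging. Give the highest well-supported titer at or after the contact time as minimum survival, which may itself rule out four logs.
9. Request electron microscopy of treated and untreated phage before claiming kill. Intact clusters suggest aggregation, while empty heads and broken tails show destruction. Unchanged protein gels cannot distinguish them.
10. Screen several isolates before recommending anything, because relatives can differ by several logs.

The evidence for clumping is qualitative and covers few phages. No dispersal treatment is validated, so extra mixing cycles cannot replace these checks.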